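What never makes it into the count? Some countries bill heart attack deaths in the emergency department as outpatient visits. Those patients are absent from inpatient statistics, so hospital mortality looks lower than in a country that admits them, even with identical diagnostic definitions.

In a migration assay, cells cross a porous filter and are counted on its underside. Over long runs, some fall into the well, and treatments that loosen their grip can look inhibitory. The mechanisms differ, but both procedures omit part of the target, unequally between groups.

**Practice problem**

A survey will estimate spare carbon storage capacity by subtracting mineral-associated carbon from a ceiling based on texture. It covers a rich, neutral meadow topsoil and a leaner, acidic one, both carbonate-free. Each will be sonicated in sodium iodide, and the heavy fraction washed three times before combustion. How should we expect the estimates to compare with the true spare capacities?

Start by finding what is set aside unexamined. If it contains any target, the total falls short.

| Part | Hospitals | Migration | Soil |
|---|---|---|---|
| Counted | Inpatient deaths | Attached cells | Pellet carbon |
| Omitted | Emergency deaths | Fallen cells | Carbon in washings |
| Varies with | Billing rules | Treatment | Soil properties |

Stored carbon will read low, so spare capacity will read high. Analogy cannot say which site suffers more. Limited soil evidence points to the rich, neutral one, which could be wrongly favoured for carbon storage.

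**What to learn.** Washing mobilises organic matter from sodium-treated heavy fractions, at a cost of around a tenth of total soil carbon for three rounds. Deaths and cells have to be added back, but this loss can be prevented.

- Test the reagent for C and N, since residue will remain.
- Aspirate, leave the pellet unwashed, and dry at about 50 °C.
- Weigh and grind it, salt and all.
- Calculate the pool as concentration × salt-inclusive mass / starting dry soil mass.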